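A computational chemist would naturally trust a calculation that passes its own diagnostics. Yet a ring in an excited hydrocarbon can be labelled aromatic by one standard method and antiaromatic, the opposite category, by another. A satisfactory check on electron spin gives no warning, and the cause is unsettled.

Evolutionary geneticists face something similar when testing for weak gene flow with one sequence per species. Decisive support can vanish when more species enter the analysis, possibly because the sequences blend parental copies and population sizes are poorly estimated. In both fields, confidence is assessed inside a choice that can itself decide the answer.

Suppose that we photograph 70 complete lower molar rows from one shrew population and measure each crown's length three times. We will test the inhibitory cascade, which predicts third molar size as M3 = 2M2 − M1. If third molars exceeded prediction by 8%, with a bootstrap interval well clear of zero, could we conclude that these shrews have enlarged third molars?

The claim concerns size, but only one definition of size enters the test. An interval cannot register uncertainty from something that never varies while it is calculated. Crown length corresponds to the chemist's method and the geneticist's species list, so "enlarged" would look more secure than it is. A long but narrow tooth might fall short in area.

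The direction of departure from the cascade can reverse between length and area on the same teeth. This is known in one rodent species, so in shrews it is a suspicion to check. Neither measure is established as better, and unlike conflicting verdicts on gene flow, both results can be true.

Measure maximum widths as well, and multiply by length to estimate area. For each measure, calculate every shrew's D = (M3 − 2M2 + M1)/M1 and a 95% interval for the mean. Report the two directions separately, and write "enlarged" only if both intervals lie above zero.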